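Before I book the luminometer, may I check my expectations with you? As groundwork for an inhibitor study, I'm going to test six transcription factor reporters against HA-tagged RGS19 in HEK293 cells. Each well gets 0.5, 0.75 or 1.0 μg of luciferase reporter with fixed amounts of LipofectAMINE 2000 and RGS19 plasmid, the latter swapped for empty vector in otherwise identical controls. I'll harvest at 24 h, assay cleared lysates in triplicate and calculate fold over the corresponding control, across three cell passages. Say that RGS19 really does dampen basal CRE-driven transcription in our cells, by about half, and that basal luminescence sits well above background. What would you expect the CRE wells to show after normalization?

If this experiment gave a misleading ratio despite healthy controls, the unseen step would most likely be transfection, since empty-vector wells cannot report how much RGS19 their partners express. Raising reporter DNA at fixed lipid changes the DNA-to-lipid ratio and could reduce delivery of the RGS19 plasmid. However, total DNA changes by less than twofold across the series, and each dose has a control with the same DNA load, so general changes in reporter delivery cancel. Premixed plasmids also tend to enter the same cells. Even if RGS19 expression fell by a third and inhibition fell proportionally, the ratio would only move from 0.5 to roughly 0.67. Erasing the effect would require losing most RGS19 expression while retaining reporter expression, which is unlikely over this range.

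A second blind spot is a difference within each pair. Without an internal reference, fewer cells or poorer transfection with the RGS19 preparation would resemble repression. To conceal or mimic the stated effect, that bias would need to approach twofold. With matched vector, equal DNA mass, comparable preparations and only 24 hours of expression, nothing suggests a difference that large. The other five reporters also offer a partial check, because general toxicity or poor delivery should lower them together.

The CRE wells should therefore read about 0.5-fold relative to their corresponding empty-vector controls at all three reporter amounts. Raw luminescence may rise or plateau with more reporter, but the normalized reduction should remain broadly similar. Because basal signal is well above background, a halving should be measurable without added stimulation, and the luminometer can be booked for the experiment as planned.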